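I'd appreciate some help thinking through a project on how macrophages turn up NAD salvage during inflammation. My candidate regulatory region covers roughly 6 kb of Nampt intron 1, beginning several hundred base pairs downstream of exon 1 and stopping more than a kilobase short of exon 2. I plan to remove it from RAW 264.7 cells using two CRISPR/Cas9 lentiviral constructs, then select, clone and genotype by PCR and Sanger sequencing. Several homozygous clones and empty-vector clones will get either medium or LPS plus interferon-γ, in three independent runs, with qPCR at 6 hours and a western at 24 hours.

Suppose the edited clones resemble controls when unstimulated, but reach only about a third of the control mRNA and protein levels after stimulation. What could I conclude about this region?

You could conclude that the region is needed for full Nampt induction by LPS plus interferon-γ in RAW 264.7 cells, but is dispensable for basal expression. That is the behavior expected of a region containing an inducible enhancer.

A large intronic deletion does raise the question of faulty splicing, but yours leaves the donor site several hundred bases away, and the branch point and acceptor more than a kilobase away. More tellingly, a splicing defect that cost two thirds of the message should also lower mRNA and protein in resting cells, and yours are normal. It would have to appear only on stimulation, which is a much less likely explanation than the loss of stimulus-responsive transcription factor sites.

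Agreement among several homozygous clones argues against clonal quirks, the empty-vector clones account for transduction and selection, and the western shows that the deficit carries through to protein. Any remaining induction would come from the promoter or other elements. Smaller deletions would be the natural next step to locate the active sequence within the 6 kb.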